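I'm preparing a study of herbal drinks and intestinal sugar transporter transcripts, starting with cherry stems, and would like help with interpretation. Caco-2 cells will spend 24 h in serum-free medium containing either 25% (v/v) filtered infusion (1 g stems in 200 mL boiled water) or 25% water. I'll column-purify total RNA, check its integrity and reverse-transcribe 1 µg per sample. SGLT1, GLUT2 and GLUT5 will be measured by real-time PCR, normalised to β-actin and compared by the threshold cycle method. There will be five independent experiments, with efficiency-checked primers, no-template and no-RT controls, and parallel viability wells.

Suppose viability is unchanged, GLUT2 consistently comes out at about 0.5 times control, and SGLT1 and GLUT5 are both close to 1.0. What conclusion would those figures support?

The threshold cycle method expresses each transcript relative to β-actin, so any shift in that reference moves all three ratios by the same factor. Could the infusion have doubled β-actin and made GLUT2 merely look halved? SGLT1 and GLUT5 would then also read about 0.5, unless both happened to double too. With both near 1.0, that explanation is unlikely, and the change belongs to GLUT2. The water control matches the dilution of the medium, viability is unchanged, and a difference of about one cycle is credible when it recurs across five independent experiments with checked primers.

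Your figures would support the conclusion that 24 hours of exposure to 25% cherry stem infusion roughly halves GLUT2 mRNA in Caco-2 cells, with no appreciable change in SGLT1 or GLUT5 mRNA. Run the statistics on the ΔCt values, paired by experiment, and report the fold changes with confidence intervals. You can describe this as a selective reduction in GLUT2 transcript among the three transporters tested, at a non-cytotoxic concentration.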